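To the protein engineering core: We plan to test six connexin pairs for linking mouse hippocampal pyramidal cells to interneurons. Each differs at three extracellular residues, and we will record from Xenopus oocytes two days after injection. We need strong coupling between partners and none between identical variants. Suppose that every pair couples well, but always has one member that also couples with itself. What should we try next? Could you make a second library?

We could, but consider what would have failed. The proteins would have missed their specification in a test host, without ever being tried in the intended one. Such a result describes protein and cell together, and changing the cell sometimes changes the answer.

In your case, six disappointments in frog oocytes wouldn't establish six failures in mouse neurons. An engineered connexin can self-couple in oocytes yet show no detectable self-coupling in mammalian cells or animals. The reason is unknown, and with only one variant as precedent we can't promise that yours will follow. But further mutation could sacrifice good partner coupling to cure a defect that your mice would never have.

We would first move the existing six into HEK293FT cells. Send green and far-red fusions of each variant, and we'll co-plate separate populations and count dual-labelled single cells, in about six replicates. Incompatible pairs typically score 1–3% and compatible ones 12–25%, though our own controls will set the baseline. We'll also check membrane localization, then patch about ten pairs per condition in cells lacking Cx43 and Cx45. Any design with partner coupling and both self-pairings at background can proceed to controls in mice. Order the second library if unwanted coupling persists in the mammalian cells for all six.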